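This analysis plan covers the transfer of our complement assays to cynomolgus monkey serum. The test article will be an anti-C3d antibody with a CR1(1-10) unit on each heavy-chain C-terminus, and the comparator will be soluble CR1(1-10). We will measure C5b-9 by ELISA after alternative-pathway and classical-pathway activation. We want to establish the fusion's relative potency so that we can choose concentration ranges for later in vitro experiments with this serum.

Relative potency will be estimated separately for the two pathways. In human serum, fusions of the anti-C3d antibody 3d8b carrying two flexibly linked CR1(1-10) units are roughly 6 to 12 times as potent per mole as the monomer in alternative-pathway assays. Counting domains underestimates that potency about three- to sixfold. The same fusions inhibit the classical pathway potently but without the large gain, so borrowing the alternative-pathway figure makes the opposite error.

The analysis will proceed as follows.

1. We will express both proteins in moles of intact molecule, without doubling the fusion's concentration for its two units.
2. We will titrate them side by side in each ELISA, using the same serum pool, serum dilution and incubation for both proteins within that assay.
3. We will fit each curve to obtain its half-maximal inhibitory concentration (IC50).
4. For each pathway, we will calculate gain = monomer IC50 / fusion IC50. The classical value will be measured and not entered as two, since attachment site affects activity, especially in that pathway.
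5. We will compare the two gains. If they differ, whatever the cause, we will first try a separate potency expectation for each pathway, based on its own gain.

Is this sure to work in monkey serum? The contrast between pathways can be relied on for that antibody family in human serum, where it holds in both hemolysis and C5b-9 ELISAs. Its extension to another species is not established, so a gain outside the human range will not count as a failure. The paired titrations will show how our protein behaves under our conditions. Using their ratios to plan later experiments is a first thing to try, and the same side-by-side titration provides the check.

We will report two monkey-serum ratios and centre each pathway's later concentration range on the fusion IC50 measured in that pathway.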